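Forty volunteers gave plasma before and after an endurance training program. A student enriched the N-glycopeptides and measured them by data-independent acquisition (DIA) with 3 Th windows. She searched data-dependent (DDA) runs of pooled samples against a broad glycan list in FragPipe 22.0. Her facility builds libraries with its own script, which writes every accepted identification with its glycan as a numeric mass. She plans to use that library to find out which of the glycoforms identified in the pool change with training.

Question 1. What would a hasty verdict on her plan get wrong?

It would declare that nearly half her identifications will be missing from the library, simply because she used FragPipe 22.0 on plasma glycopeptides. Such losses arise when the default glyco-N-DIA workflow performs the export, since it keeps only glycans with UniMod identifiers. In that case, neither additional runs nor a wider glycan list fills the gap, and a direct Byonic search of the DIA spectra using MS1 precursor information offers the greatest depth.

Question 2. Which detail settles whether that concern applies?

Her library comes from a script that writes all accepted identifications with numeric masses. The FragPipe search can identify glycans whether or not UniMod lists them, and her results never pass through the restrictive exporter. The cause of the loss is therefore absent. Her question concerns amounts of glycoforms already identified in the pool, which is exactly what a library is suited to answer.

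Question 3. How should she carry out the analysis?

She should proceed as planned. First, she filters the DDA results to a 1% false discovery rate and builds the library with the facility's script. Second, she matches all the DIA runs against it with her usual error control and extracts the peak areas. Third, she normalizes the intensities, reviews missing values and compares each volunteer's log abundances before and after training, using a paired test with correction for multiple testing.

Fourth, she inspects the Y ions and monoisotopic assignments behind the main findings, as in any glycopeptide study. A pair of fucoses differs from a sialic acid by only 1.02 Da, and an oxidation has the same mass as the difference between hexose and fucose. Finally, she reports the changes for the glycoforms identified in the pool and reliably measured in the volunteers.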